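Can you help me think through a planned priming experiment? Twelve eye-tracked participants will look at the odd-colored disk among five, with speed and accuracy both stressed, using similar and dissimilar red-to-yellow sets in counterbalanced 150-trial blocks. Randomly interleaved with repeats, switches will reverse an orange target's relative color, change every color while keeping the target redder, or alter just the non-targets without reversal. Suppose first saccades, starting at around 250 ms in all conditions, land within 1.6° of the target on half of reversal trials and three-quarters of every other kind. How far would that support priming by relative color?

Your comparisons separate the main explanations well. Reversal hurts even though the target stays orange, while changing every color costs nothing if the target remains redder. Changing only the non-targets also costs nothing, so neither a new target color nor new non-targets alone explains the drop.

Earlier, less accurate saccades on reversal trials could mimic priming, but losing 25 percentage points would need an appreciable latency shift. Yours start at about 250 ms in every condition, and random interleaving prevents people from anticipating a reversal, so a speed-accuracy trade-off doesn't hold up.

The disks could also carry brightness information, since yellow is usually brighter than red on a monitor. To explain the result, that difference would have to guide selection in place of hue, including in the similar set, where it should be small. Matching luminance when you make the stimuli deals with this cheaply.

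With that ordinary precaution, a fall from 75% to 50% confined to reversals would be strong support for priming by relative color, acting on the first selection of where to look. It wouldn't exclude a small contribution from absolute color, but the relation would clearly dominate in these displays.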